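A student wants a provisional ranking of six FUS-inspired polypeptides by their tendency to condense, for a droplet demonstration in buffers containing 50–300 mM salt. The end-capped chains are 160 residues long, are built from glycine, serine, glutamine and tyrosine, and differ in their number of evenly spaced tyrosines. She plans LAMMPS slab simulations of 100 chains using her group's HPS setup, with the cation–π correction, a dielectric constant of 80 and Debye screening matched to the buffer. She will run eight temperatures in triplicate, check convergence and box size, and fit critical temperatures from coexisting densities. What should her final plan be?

Chains made of glycine, serine, glutamine and tyrosine, with capped ends, carry no charges in HPS. The Debye–Hückel term is therefore zero whatever the dielectric constant or screening length, and the cation–π correction has no arginine or lysine to act on. Condensation will be governed by the short-range hydropathy interactions. The unused settings are harmless, but simulations labelled 50 and 300 mM would describe exactly the same system.

Real chains can still respond to salt through changes in solvation, so the demonstration contains an influence that the simulations lack. That would matter if it reordered the six. However, they share length, residue types and even tyrosine spacing, and an ordinary monovalent salt over this range should shift them modestly in the same direction. A reversal seems unlikely, although a borderline sequence could form droplets in one buffer and not another.

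HPS also represents aromatic attraction only approximately, so it may understate the gaps between sequences and misplace their absolute critical temperatures. Yet tyrosine is the stickiest of these four residues on the usual scales, so the model and the real chains will probably agree that more tyrosine favours condensation. That is enough for a provisional ranking. Slow equilibration and finite-size effects are already covered by her checks, and the triplicates will show whether neighbouring sequences can be distinguished.

She should go ahead as planned, with one set of eight temperatures in triplicate per sequence serving for the whole buffer range. The result should be presented as a provisional order of critical temperatures from a model that makes no prediction about salt dependence for these chains.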